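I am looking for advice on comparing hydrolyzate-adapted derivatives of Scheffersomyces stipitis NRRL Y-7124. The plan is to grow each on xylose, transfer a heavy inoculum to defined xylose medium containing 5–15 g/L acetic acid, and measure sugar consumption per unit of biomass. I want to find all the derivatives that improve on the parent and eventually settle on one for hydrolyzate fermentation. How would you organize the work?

Uptake rankings in these fermentations depend on the sugar that fed the inoculum. Glucose and xylose precultures bring different strains to the top, and either alone can miss about half of those that have improved. In the line where this is known, cells adapted only to switchgrass pretreatment liquor are no better than the parent after xylose, yet two to three times as fast after glucose. Strains first adapted to ammonia fiber expansion corn stover hydrolyzate show their advantage after xylose instead.

So grow every strain, parent included, in two defined-medium precultures, one with 150 g/L glucose and one with 150 g/L xylose, for 96 h at pH 6 and 25°C. Pitch each at an A620 of 50 into 75 g/L xylose at pH 6.0 with 5, 10 or 15 g/L acetic acid. Average specific uptake over the acid levels, and make a separate ranking for each preculture against the parent grown the same way.

Advance the winners from both lists, and let volumetric and specific rates in your actual hydrolyzate decide among them.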